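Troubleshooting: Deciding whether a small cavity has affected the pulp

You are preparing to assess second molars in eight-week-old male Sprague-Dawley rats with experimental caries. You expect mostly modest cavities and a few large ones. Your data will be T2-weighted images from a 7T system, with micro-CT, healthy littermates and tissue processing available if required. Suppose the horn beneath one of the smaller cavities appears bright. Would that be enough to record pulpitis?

No. The horn would almost certainly be bright without the cavity. Sound horns in these rats give high signal despite lacking inflammatory cells, possibly through cusp wear or naturally high water content. Mildly inflamed horns look similar, so you cannot clear the tooth either.

Use micro-CT to establish whether decay reaches middle-third dentin, inner-third dentin or the pulp. Scan healthy littermates with unchanged settings and compare how far the brightness extends. Dividing peak signal by deep masseter signal is no substitute, as it does not reliably distinguish closed lesions from sound teeth.

If brightness spreads well beyond the littermates' horns beneath a deep closed lesion, report inflammation. If pulp is dark around an exposure, expect dense inflammatory cells there and further inflammation outside the dark area. These visual rules are usable, although how often they classify teeth correctly is unsettled.

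If only the horn is bright, mark the scan as nondiagnostic and send the tooth for CD43 and CD68 staining to detect and grade any pulpitis.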